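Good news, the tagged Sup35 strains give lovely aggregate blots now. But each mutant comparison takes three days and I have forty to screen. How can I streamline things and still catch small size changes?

Batch them, so that forty mutants take two or three runs. Grow cultures in deep-well blocks, harvest at matched density and freeze the pellets, then bead-lyse them together. Assuming you're using semi-denaturing agarose gels, run wide 1.5% gels with 20 or more lanes, transfer overnight by capillary action and use a directly conjugated anti-tag antibody.

To catch small shifts, load aliquots of one wild-type lysate every fifth lane and keep loading, SDS incubation and run distance constant. Compare the median migration of each unsaturated smear with its neighboring references, excluding monomer.

If your tag is on a co-expressed NM fragment, it can sometimes erase small shifts, even at single copy with the matching mutation. In that case, screen untagged strains with anti-Sup35, or use full-length tagged versions checked against them.

Pilot this with a known subtle mutant, then screen two independent cultures each on separate gels. Save your full protocol for hits and borderline cases, and don't shorten the electrophoresis, since that costs resolution.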